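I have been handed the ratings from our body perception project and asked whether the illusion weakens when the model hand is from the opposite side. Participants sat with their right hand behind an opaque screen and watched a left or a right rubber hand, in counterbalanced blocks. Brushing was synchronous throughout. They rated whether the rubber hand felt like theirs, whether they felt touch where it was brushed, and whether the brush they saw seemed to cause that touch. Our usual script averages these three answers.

My first question is whether those answers belong in one score, since two concern touch and one concerns ownership. I know of a left-versus-right comparison where that mixture misleads. When the real hand lies visible beside the rubber one, people can feel brushing on both, and this doubled touch can survive a wrong-sided model while ownership drops. Averaging then waters down the effect, and ownership has to be tested alone.

Our participants had their real hand behind a screen, though. That makes this the classic illusion, in which touch is felt mainly on the rubber hand. Our touch questions ask about that relocated sensation, and there is no rating of doubled touch in the average. The prediction for two visible hands gives me no reason to change the script, so I will proceed as usual.

1. I will confirm that everyone has ratings for both blocks and that higher numbers always mean stronger agreement.
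2. I will average the three answers for each person in each block.
3. I will subtract each person's left-model score from their right-model score, so that a positive value means a stronger illusion with the matching hand.
4. I will plot the differences, looking for entry errors, outliers and marked skew.
5. If they look reasonable, I will run a paired t-test. With mean difference M, standard deviation of the differences s and n participants, t = M/(s/√n), on n − 1 degrees of freedom.
6. I will report both condition means, M with its 95% confidence interval, and the effect size dz = t/√n.

If the interval lies above zero, I will conclude that the opposite-sided model weakened the illusion. If it spans zero, I will say that we did not detect a difference and state how large an effect remains compatible with the data.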